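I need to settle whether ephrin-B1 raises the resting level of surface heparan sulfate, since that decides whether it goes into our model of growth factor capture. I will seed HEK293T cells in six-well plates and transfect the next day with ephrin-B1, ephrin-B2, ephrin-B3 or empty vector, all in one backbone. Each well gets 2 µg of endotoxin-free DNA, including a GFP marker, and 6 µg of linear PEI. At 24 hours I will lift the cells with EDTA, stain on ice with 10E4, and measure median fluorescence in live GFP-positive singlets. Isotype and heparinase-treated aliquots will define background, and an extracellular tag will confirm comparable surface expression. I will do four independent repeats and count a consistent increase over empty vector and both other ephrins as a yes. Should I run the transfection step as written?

Lifting with EDTA spares the proteoglycans that trypsin would cut, and staining on ice limits internalisation. Gating on live singlets removes sticky dead cells and clumps, while the heparinase aliquot shows that the signal depends on heparan sulfate. I am comfortable, then, that fluorescence will reflect the 10E4 sites accessible on each cell at harvest.

Are those cells at rest, as far as heparan sulfate goes? PEI is a strong polycation, and its DNA complexes enter cells largely by binding heparan sulfate proteoglycans and being internalised with them. At three to one by mass there is also free PEI, which can coat the chains and may obstruct the antibody. After only 24 hours, the surface could still be partly masked, depleted or refilling. By selecting GFP-positive cells, I am also favouring those that took up plenty of complex.

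Every well gets the same dose, so a fixed proportional loss would cancel. But I cannot assume the loss is independent of the construct. Ephrin-B1 can influence membrane trafficking, and it binds syntenin, an adaptor involved in recycling syndecans. If PEI halved the signal and ephrin-B1 merely hastened recovery to three quarters, I would see a 50% increase with no change in the resting level. Conversely, continued masking could flatten a real increase. The other ephrins would show whether an effect was particular to B1, without telling me which kind it was, and four repeats would reproduce the ambiguity. Matching surface tags would not resolve it either.

I do not know how large the disturbance would be, but it acts directly on the quantity going into my model, and it is easy to avoid. Cationic lipids would raise a similar concern, so I will replace PEI with electroporation, keeping the constructs and staining as planned. I will include untouched cells and harvest once the empty-vector cells match them, probably at about 48 hours. A consistent ephrin-B1 increase under those conditions would count as a yes.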